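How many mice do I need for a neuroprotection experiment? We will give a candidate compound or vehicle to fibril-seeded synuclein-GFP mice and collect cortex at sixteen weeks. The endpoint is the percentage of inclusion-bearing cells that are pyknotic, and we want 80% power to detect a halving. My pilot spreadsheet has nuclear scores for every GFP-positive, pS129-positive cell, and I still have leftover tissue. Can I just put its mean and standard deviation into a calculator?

Rebuild the baseline first. Your spreadsheet omits pS129-negative inclusions, which are uncommon but often in pyknotic cells, so both inputs may be wrong. Only a recount will tell you by how much.

Image the leftover tissue, picking fields and dense or flame-shaped bright GFP without consulting pS129. Calibrate detection on unseeded transgenics. Assign nuclei in 3D, then separately record pyknosis, pS129 and GFAP, NeuN or Iba1, keeping cells that stain for none. Check pS129-negative calls with anti-GFP, ubiquitin and TUNEL. Recalculate each animal's pyknotic percentage over all GFP-defined hosts, then by pS129 and cell type.

At sixteen weeks, long-surviving astrocytes could make up most of your denominator, with many affected neurons already gone. If so, pilot an earlier collection and specify a neuronal endpoint.

Then use approximately n = 16s²/d² mice per group for 80% power at two-sided 5% significance, where s is the between-mouse standard deviation and d is half the revised mean. Keep the GFP definition throughout, or a compound that merely changes phosphorylation could appear to change survival.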